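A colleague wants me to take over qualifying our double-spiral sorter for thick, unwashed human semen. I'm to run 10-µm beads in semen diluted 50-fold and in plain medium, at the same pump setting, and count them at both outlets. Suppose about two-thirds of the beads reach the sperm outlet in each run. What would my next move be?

I'd examine the chip and flow first. Highly viscous human semen does send most beads out with the sperm on a first pass, even diluted 50-fold, and about four passes of the outer fraction, discarding the inner, put that right. But the sign of that problem is much heavier carryover in semen than in medium. Mine would be equally bad in both, and seminal fluid can't cause a failure where it is absent. I'll verify the flow rate and outlet connections, look for bubbles, blockages and leaks, and get beads sorting properly in medium.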